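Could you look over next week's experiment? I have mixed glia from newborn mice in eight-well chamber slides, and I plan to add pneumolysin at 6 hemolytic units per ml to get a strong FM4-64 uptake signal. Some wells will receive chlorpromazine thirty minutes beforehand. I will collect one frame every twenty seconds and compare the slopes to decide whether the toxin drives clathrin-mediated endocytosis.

Use about 1 hemolytic unit per ml instead. Chlorpromazine cuts pneumolysin-induced uptake in glia at that level, whereas with heavier toxin exposure it worsens cell injury and stops inhibiting. Your stronger signal could therefore lead you to reject clathrin wrongly.

Include vehicle, drug-only, toxin-only and combined wells, and score the fraction of cells admitting propidium iodide during the imaging period. Only the combined wells can expose the extra injury. If they show any, dilute the toxin further and repeat both readouts. If uptake drops without it, conclude that the result supports clathrin involvement at that dose.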